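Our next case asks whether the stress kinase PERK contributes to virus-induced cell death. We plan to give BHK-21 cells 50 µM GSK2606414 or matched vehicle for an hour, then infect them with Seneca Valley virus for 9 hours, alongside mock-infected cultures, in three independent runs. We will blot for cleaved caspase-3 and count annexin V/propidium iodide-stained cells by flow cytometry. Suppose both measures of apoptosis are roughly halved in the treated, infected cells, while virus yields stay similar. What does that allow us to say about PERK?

My first comparison is between the dose and the potency. GSK2606414 inhibits purified PERK at below 1 nM and blocks it in cells at roughly 30 to 300 nM. At 50 µM, I would be using some hundreds of times what is needed. PERK inhibition has long since saturated, so the extra drug can only recruit other targets. Serum binding might lower the free concentration severalfold, or even tenfold, but that still leaves micromolar drug.

Would those other targets matter? This compound inhibits RIPK1 at submicromolar concentrations, and RIPK1 can drive caspase-8 and caspase-3 activation. It also inhibits KIT, and further kinases become vulnerable in the micromolar range. I don't know how much these cells rely on RIPK1 during infection, but off-target inhibition is expected at this dose and could account for the whole halving. Both readouts would fall either way, so their agreement cannot identify the target.

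I also consider whether the drug simply weakens the infection. Similar yields argue against that, making it a much smaller concern.

I could say that 50 µM GSK2606414 reduces apoptosis at 9 hours without appreciably reducing virus production, but I could not attribute that to PERK. I would titrate from about 10 nM to 1 µM and check whether protection tracks loss of PERK phosphorylation. Because RIPK1 inhibition overlaps even that range, I would also use PERK knockdown or knockout, or the unrelated inhibitor AMG PERK 44, with necrostatin-1s for comparison. Protection that persists in cells lacking PERK would establish an off-target effect.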